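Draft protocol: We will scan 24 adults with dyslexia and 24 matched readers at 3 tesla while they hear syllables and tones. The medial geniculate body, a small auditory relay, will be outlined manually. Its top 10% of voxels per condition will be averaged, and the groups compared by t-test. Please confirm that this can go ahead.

Comments: The whole comparison rests on one version of the measurement. Scatter within a version cannot show how far another would move the answer. Similarly, antibody potency within one rabbit cohort doesn't reveal how much a second, identically vaccinated cohort may differ.

Here the unrepeated element is the outlining, so a method-dependent gap could be attributed to dyslexia. In the inferior colliculus, a tinnitus-related increase measured this way can be lost with a template and fixed voxels. Outlining seems to dominate, and can alter patients' values more. The cause is unknown and your nucleus is untested, so check:

1. Name the primary analysis, and outline blind to group.
2. Add a template mask, leaving voxel selection unchanged.
3. Repeat both with the top 10% from one all-conditions F-test.
4. Test whether manual-minus-template amplitudes differ between groups.
5. Report every estimate, claiming only differences of similar size and direction under both masks.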